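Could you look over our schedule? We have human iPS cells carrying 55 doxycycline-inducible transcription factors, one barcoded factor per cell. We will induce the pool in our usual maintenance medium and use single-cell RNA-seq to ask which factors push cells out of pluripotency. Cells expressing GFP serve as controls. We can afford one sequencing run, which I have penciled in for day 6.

Plan provisionally for 24 hours, and confirm that with a pilot before booking. In mouse ES cells in serum/LIF, potent factors remodel expression within a day. Their cells then divide less and die more while undifferentiated neighbors multiply. Your medium also favors undifferentiated cells, so by day 6 your best factors could have too few cells to test. The mouse timing rests on limited evidence, and human cells may respond more slowly.

Induce a few known strong and weak factors in separate wells. Measure pluripotency and lineage markers, cell counts, and death at 12, 24, 48, and 72 hours. Spend your run on the earliest time with a clear response.

For analysis, remove the 55 factors' own genes and compute about 50 principal components. Standardize each cell's distance from the GFP centroid using the mean and SD of the GFP cells' distances. Compare each factor with GFP by Mann–Whitney test at adjusted P < 0.01, and confirm that pluripotency genes fall. List cell counts with the scores, and retest scarce factors individually.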